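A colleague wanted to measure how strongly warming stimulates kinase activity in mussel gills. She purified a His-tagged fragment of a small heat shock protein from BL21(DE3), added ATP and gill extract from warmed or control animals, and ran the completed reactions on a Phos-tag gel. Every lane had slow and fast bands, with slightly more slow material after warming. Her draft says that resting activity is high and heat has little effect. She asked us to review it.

The usual reading credits the whole slow band to the extract, but that assumes the substrate began without phosphate. E. coli can phosphorylate even a fragment with no kinase domain. Such a background would inflate resting activity and flatten the fold response, producing both of her conclusions. There is little evidence on how common or large it is, so she must measure her batch.

1. **Examine the starting material.** Run it with and without phosphatase on Phos-tag and ordinary gels. A slow band confined to Phos-tag and reduced by phosphatase indicates existing phosphorylation. If none appears, go to step 5.
2. **Remove the phosphate.** Unless the kinase requires priming, use alkaline phosphatase without a His tag in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂. Try six hours at 37 °C, adjusting dose and time in a pilot until the band declines no further. Include a mock incubation and watch for precipitation or degradation.
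3. **Repurify on Ni-NTA.** Remaining phosphatase would undo the kinase's work. Dialyze into a kinase-compatible buffer free of phosphate and EDTA.
4. **Inspect it again on Phos-tag.** Do this before aliquoting, because some slow form may survive.
5. **Repeat with one batch.** Start with 2 µg substrate, 30 µg extract protein and 50 µM ATP for three hours at room temperature. Include a no-extract tube and complete reactions stopped at time zero.
6. **Score only the gain.** With f = slow/(slow + fast), report f(end) − f(zero), comparing warmed and control samples on one gel.
7. **Verify the signal.** Check loading on an ordinary gel and confirm that phosphatase reverses the new shift.

The baseline matters most, because without it she cannot show that resting extract added anything. The corrected gains will describe the combined action of gill kinases and phosphatases.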